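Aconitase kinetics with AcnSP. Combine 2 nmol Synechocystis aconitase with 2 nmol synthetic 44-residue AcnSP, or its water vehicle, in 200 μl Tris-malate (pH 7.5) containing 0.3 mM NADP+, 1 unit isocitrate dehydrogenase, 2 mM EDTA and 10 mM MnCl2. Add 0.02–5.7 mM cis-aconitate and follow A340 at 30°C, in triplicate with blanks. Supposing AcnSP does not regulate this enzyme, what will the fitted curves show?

If AcnSP does not regulate aconitase, the peptide and vehicle curves should coincide. The rate of NADPH formation will rise with cis-aconitate and level off in the same way in both.

The possible complication is that water does not control for simply having a peptide present, which might stabilise the enzyme, bind metal or bring in acid left from synthesis. The amounts argue against each of these. Both peptide and enzyme are at 10 μM, which is roughly 0.05 mg/ml of peptide beside 1 mg/ml of aconitase. The enzyme is already too concentrated to need a carrier, and about 5% more protein will not cause crowding. Even several metal sites per peptide would barely touch the roughly 8 mM manganese left free of EDTA. Any trifluoroacetate counterion would amount to some tens of micromolar, which the buffer will easily absorb.

A non-specific shift is therefore unlikely at this one-to-one ratio. The fitted curves should overlap, with apparent Km and Vmax agreeing within the scatter of the triplicates.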